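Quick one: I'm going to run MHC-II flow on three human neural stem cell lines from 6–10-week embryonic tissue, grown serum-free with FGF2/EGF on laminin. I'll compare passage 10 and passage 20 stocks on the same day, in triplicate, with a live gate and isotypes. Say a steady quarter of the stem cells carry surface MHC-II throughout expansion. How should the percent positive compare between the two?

Percent positive measures the fraction of live cells whose surface staining exceeds the gate. If a quarter of the stem cells carry MHC-II throughout expansion, additional passages change the number of cells without changing that fraction. A difference would have to come from culture composition or from how the two stocks are prepared and detected.

One possibility is that later cultures contain more differentiated cells, diluting the stem cell population. To bring 25% down to 20%, about a fifth of the culture would have to become MHC-II-negative non-stem cells. Serum-free growth with FGF2 and EGF on laminin maintains neural stem cells well, and by passage 10 most contaminating cells from the original tissue should already be gone. A shift that large by passage 20 is unlikely in healthy lines.

Another possibility is that thawing or detachment lowers surface staining, pushing dim cells below the gate. This would distort the comparison mainly if one stock were freshly thawed or digested much more harshly than the other. With the same recovery and gentle dissociation, any loss should be similar in both. Same-day acquisition removes most instrument variation, the live gate excludes nonspecifically stained dead cells, and isotypes for each stock would reveal a passage-related rise in background.

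The two passages should therefore give essentially the same result, about 25% MHC-II-positive at both passage 10 and passage 20 in each line. Scatter of roughly a few percentage points would be unsurprising, with no consistent direction across the three lines. That would show a stable positive fraction, although it would not reveal whether the same cells remain positive or individual cells switch expression on and off.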